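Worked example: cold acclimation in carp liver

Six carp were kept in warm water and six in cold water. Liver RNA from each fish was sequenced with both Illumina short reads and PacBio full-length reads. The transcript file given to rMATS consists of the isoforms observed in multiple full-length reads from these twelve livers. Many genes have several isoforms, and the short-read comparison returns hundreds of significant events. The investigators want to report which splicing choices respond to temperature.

A hasty reading would wrongly dismiss part of this long list as a product of an overgrown annotation, and prune away real events.

That concern applies when the annotation contains isoforms absent from the samples, as multi-tissue references do. Because rMATS forms event templates from annotated transcripts, such isoforms can add both genuine calls and calls with nonexistent structures. A strict P cutoff does not clear all the false ones, so each path then needs its own verification.

Here, every annotated isoform was observed at full length in the very RNA being compared. Both paths of an event drawn from these transcripts already have direct support. Warm and cold fish both contributed, so forms specific to either temperature are represented. A second run with a restricted annotation would have no absent isoforms to remove.

Proceed with the ordinary analysis. Check coverage and agreement among replicates, control the false discovery rate, and rank events by their change in inclusion level. Report how the annotation was built, and confirm the principal findings by RT-PCR as usual.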